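At the bend of a worm's gonad, loss of rskn-1 produces extra staining for activated MPK-1 kinase. Yet genetic crosses show weakened signalling, possibly because the missing protein both passes the message on and damps it. The general point is that an intermediate readout can promise an outcome that is never delivered.

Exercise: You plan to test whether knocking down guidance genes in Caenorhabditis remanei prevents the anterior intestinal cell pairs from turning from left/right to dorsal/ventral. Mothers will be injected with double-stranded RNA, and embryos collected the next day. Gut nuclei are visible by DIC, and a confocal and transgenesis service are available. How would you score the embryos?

Solution: The easiest observation is again one step removed from the outcome. Nuclear position corresponds to the kinase stain, and movement of the whole cell to pathway output. The resemblance is one of logic, so the remedy here involves imaging rather than crosses. In C. elegans, nuclei can settle above and below each other in rings that never turned, making an almost fully penetrant defect seem minor. If C. remanei behaves likewise, important genes would be passed over.

Use two membrane colours from the outset, one for intestine and one for all tissues. Determine normal timing and direction in untreated embryos. In cross-sections, locate the midlines from the ventral neurons and the hypodermis between the dorsal muscles. Count a turn only if both boundaries move the same way, leaving one cell dorsal and one ventral. Follow each cell from its starting side, and record reversals separately.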